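When structures are recognised by outline alone, unrelated objects with that outline enter the measurement.

In bone grafts, circular holes are readily scored as fat cells. Some contain no fat and probably mark gel left from implantation, so fat formation is exaggerated unless specific stains are used.

In porous gels, software measures the distance from points in each pore to the nearest wall. Loose droplets inside the pore also qualify as walls, so its width is underestimated until they are reassigned.

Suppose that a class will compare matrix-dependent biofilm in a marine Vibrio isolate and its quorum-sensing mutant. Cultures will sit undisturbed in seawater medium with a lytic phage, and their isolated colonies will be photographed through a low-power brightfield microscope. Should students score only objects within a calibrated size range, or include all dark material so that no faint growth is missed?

Counting dark material relies on outline too, and invites the same mistaken identity.

| Case | Target | Mimic | Error |
|---|---|---|---|
| Graft | Fat cell | Probably gel | Too much fat |
| Gel | Wall | Droplet | Pores too small |
| Culture | Biofilm | Matrix-free aggregate | Mutant too high |

The last row is established for phage-treated Vibrio cholerae, where large aggregates arise in matrix-deficient strains but not wild type. In this isolate it is a possibility to test, since it could erase or reverse the difference between strains.

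Choose the calibrated range, paying most attention to its upper end. Grow a mutant without essential matrix genes, both infected and uninfected, for the whole experiment. If aggregates appear, set a maximum area that rejects them and preserves mature wild-type colonies. Apply it to both strains, and confirm their order with a matrix stain. If no size separates the two kinds of object, score by the stain.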